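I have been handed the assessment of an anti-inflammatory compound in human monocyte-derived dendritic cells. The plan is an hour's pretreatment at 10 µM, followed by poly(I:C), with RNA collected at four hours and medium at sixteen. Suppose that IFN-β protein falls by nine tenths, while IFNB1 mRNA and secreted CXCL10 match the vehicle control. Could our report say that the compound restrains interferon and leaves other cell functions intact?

The second half of that claim rests on a sample of one protein. Messages differ in how well they keep ribosomes under stress, so the one I sample might be an exception to a near-total stoppage. Its abundance would then tell me about itself and little else.

There is a reason to distrust this particular choice. In monocytes transfected with G-rich DNA, CXCL10 goes on being made during a global translational shutdown that silences interferon. Nobody knows how it escapes, so I can't predict whether a drug would provoke the same behaviour in dendritic cells. But the proposed result fits, and we might advance a general translation inhibitor as a gentle immunomodulator.

The report cannot use normal CXCL10 as proof of healthy, translating cells. With the message present and the protein missing, I'll test the step between them. First I'll measure viability and give a ten-minute pulse of 1 µg/ml puromycin at about six hours, comparing the anti-puromycin blot with total protein in compound, vehicle and untreated samples. Because that cannot resolve individual transcripts, I'll also run 10–50% sucrose gradients and quantify IFNB1 and CXCL10 in four equally spiked fractions. Weak incorporation, with IFNB1 displaced to light fractions and CXCL10 remaining heavy, would rule out our proposed wording.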